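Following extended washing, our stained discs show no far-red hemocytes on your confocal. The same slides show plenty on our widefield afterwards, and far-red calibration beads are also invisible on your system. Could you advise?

The fault is most likely in our confocal's far-red settings or hardware. Your washing isn't the cause, since the slides still show hemocytes afterwards and the beads are invisible here too.

We should check the following with the beads, in this order:

- The configuration may be wrong. We'll load a known working setup and confirm that the 633 or 640 nm line is enabled, the dichroic matches, and detection covers about 650 to 720 nm, with the pinhole open and adequate gain.
- The laser may not be reaching the sample. A power reading at the objective will show this, and little or no output points to the laser, shutter or fibre coupling, probably needing an engineer.
- The detector may have tripped or failed. If laser power is normal, we'll reset it and route the emission to another detector.

Could you send us the fluorophore name, an original image file with its metadata, and the date the channel last worked for you? If the dye is Cy7 or similar, our usual far-red line won't excite it well.

Meanwhile, keep the slides dark at 4°C, with no need to restain. Widefield stacks should be adequate for counting hemocytes if you image all groups that way. For optical sections, use another confocal until the beads show up on ours.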